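How can an accurate measurement miss a large effect? Ask a gene editor who injects target DNA into fish embryos, then extracts it all to see how much was altered. An effective editing tool can appear useless, probably because the altered copies from cell nuclei are mixed with untouched copies from outside them.

Or ask a neuroscientist whose cell fires at both the crest and the trough of an applied electrical wave. Its timing is precise, but averaging those opposite positions suggests no rhythm at all. Each has combined things that needed looking at separately.

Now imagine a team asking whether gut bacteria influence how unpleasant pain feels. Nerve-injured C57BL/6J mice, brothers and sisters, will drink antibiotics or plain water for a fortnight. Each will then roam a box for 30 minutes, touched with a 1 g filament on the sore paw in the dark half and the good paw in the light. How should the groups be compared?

Here the mixture is of sexes. Untreated males can gradually abandon the dark while females, handled identically, do not, even though their total time in light looks much the same. The evidence is modest, and the reason is a mystery. Such females would weaken the average as untouched DNA would, and the bacteria might be wrongly acquitted. But whereas the neuron's rhythm is there to be uncovered, these mice would offer no avoidance to measure.

The team should first examine its plain-water controls, one sex at a time. They should prefer the dark overall, yet spend clearly more time in light in the last five minutes than in the first. Only then can that shift be compared with the treated animals', and only if both sexes pass and behave similarly should they be averaged. A sex that fails has not been shown to feel less pain, and its treatment result should be published as inconclusive.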